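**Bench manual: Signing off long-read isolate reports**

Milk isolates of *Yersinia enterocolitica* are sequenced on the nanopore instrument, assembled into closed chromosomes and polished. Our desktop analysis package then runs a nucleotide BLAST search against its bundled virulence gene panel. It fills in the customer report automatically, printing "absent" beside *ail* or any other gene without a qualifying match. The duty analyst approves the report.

1. **Put a known *ail*-carrying *Y. enterocolitica* genome through the identical workflow before approving "absent".** If it fails, no negative is interpretable. ABRicate with VFDB at 80% identity and 60% coverage can miss all such carriers despite detecting other genes and *Y. pseudotuberculosis ail*. Evidence beyond that configuration is lacking, so our package needs this test.
2. **Find out which species supplied the panel's gene.** A divergent reference is the suspected cause, and closing a chromosome cannot correct it.
3. **Confirm by Bakta annotation, aligning candidates to same-species *ail*.** Names alone can confuse it with OmpX. Choose limits that accept known carriers and reject non-carriers, because looser limits alone may admit relatives.
4. **Review sequence type and companion markers.** Seeing *ystA* or virulence plasmid genes without *ail* points to an overlooked copy.
5. **Replace "absent" with "undetermined" until these checks pass.** Then supply the calls, methods, panel version, limits and control outcomes so that customers can judge them. This gene alone establishes neither biotype nor safety.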